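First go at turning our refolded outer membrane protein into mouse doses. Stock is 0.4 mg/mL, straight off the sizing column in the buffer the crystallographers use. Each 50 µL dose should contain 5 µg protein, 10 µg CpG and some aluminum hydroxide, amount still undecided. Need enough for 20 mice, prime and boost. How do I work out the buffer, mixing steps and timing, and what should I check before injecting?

First get the exact buffer recipe, because it almost certainly contains detergent. Each dose needs 12.5 µL of stock, and that fourfold dilution could drop the detergent below its critical micelle concentration (CMC) and aggregate the protein. Remove any azide, avoid phosphate, which competes for alum, and exchange harsh detergents such as LDAO for something milder, such as DDM at about twice its CMC. LDAO may also precipitate free CpG without visible cloudiness. Evidence is mixed, so check in your pilot.

I'd use 100 µg aluminum per dose and prepare 25 doses fresh for each session, three weeks apart. Dilute 250 µL of gel (10 mg/mL aluminum) with 437.5 µL of 10 mM histidine, 150 mM NaCl, pH 6.5, including enough detergent to maintain its final concentration. Add 312.5 µL protein and rotate for 30 to 60 minutes, then add 250 µL of 1 mg/mL CpG and rotate for another 30, giving 1.25 mL. If LDAO must stay, adsorb the CpG before adding detergent and protein. Sterile-filter the solutions before adding alum, rechecking protein concentration afterward.

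Run a small pilot first. Check stock endotoxin (aim below about 1 EU per dose), folding by boiled versus unboiled SDS-PAGE, and final pH. Pellet the alum and assay both components in the supernatant, aiming for over 80% bound. Precipitated CpG looks bound, so with LDAO, confirm that a spun, alum-free mix retains as much CpG as a detergent-free standard. If CpG displaces protein, increase the alum within your animal protocol's limits.

Refrigerate without freezing, resuspend before each injection, and give controls the same adjuvants and detergent.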